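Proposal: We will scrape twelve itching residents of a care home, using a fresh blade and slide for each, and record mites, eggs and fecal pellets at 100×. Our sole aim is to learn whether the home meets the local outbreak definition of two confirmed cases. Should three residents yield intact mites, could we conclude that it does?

Review: Carry-over between residents is the obvious objection, but fresh equipment answers it.

More interesting is the use of a fixed checklist for a target that takes several forms, since unlisted forms get reported as absent. A PCR test aimed at one short stretch of papillomavirus, for instance, misses insertions into human DNA that break the virus elsewhere. In scrapings, cut mite parts and hatched shells are often present without intact specimens, so a three-item record can undercount cases unless fragments have their own definitions and columns.

That may well happen among the other nine residents. To mislead you, though, it would have to move the count across your threshold. Overlooking fragments only removes positives, and three residents with intact mites already exceed the two required. Finding more could not reverse the answer. Use the checklist as proposed and, given that result, conclude that the outbreak definition is met.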